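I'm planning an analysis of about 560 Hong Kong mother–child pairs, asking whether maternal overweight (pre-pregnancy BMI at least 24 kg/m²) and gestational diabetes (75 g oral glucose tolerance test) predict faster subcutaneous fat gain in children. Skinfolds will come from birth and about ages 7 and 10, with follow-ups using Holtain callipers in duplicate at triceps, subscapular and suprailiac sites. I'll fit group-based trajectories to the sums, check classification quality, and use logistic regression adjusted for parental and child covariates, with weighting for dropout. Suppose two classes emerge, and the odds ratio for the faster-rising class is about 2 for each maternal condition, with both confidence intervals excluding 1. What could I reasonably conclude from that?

Your callipers respond to a compressed double layer of skin and the fat beneath it. Hydration, compressibility and technique also contribute, but muscle and bone contribute little. Fluid matters mostly in newborns, and it could hardly produce the many millimetres likely to separate classes at ages 7 and 10. Random measurement error would tend to blur the classes, so if neither maternal condition were related to fat gain, you would expect odds ratios near 1.

You might wonder whether another adiposity measure would give a different answer. It could, since BMI includes lean mass and waist circumference includes visceral fat. But your question concerns subcutaneous fat, which skinfolds measure quite directly. To mislead you, exposed children would need to store markedly more fat at these three sites without having more under the skin overall. That is unlikely with both limb and trunk sites included.

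Babies of these mothers may also start fatter, so the classes could partly reflect level. However, differences at birth are usually small beside those in later childhood, and your fitted curves will show whether the gap really widens.

You could reasonably conclude that maternal overweight and gestational diabetes each predict roughly twice the adjusted odds of following the faster-rising subcutaneous fat trajectory to about age 10 in this cohort. They are independent predictors if each was adjusted for the other. Doubled odds means less than doubled probability if that class is common, and the classes summarise what may be continuous variation. The result does not establish an intrauterine cause, since shared genes and household habits could contribute.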